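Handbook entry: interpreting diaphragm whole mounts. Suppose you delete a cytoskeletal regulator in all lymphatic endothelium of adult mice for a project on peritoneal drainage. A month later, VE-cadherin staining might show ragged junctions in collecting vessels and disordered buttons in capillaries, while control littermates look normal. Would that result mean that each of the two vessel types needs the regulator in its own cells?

A quick yes would assign the gene a job in capillaries when their defect could originate elsewhere. In juvenile mouse ears, Efnb2 deletion disorganizes capillaries that the driver normally spares, probably secondary to collector injury. In adult diaphragm, treat this as a risk to check.

1. Repeat the deletion with a collector-targeting, capillary-sparing driver. This is the decisive step, because deleting everywhere cannot separate local effects from distant ones.
2. Map that driver with a reporter in adult diaphragm, since targeting can vary with tissue and age.
3. Stain for VE-cadherin and LYVE1, confirm collector damage, and trace capillaries to their blind tips, because mutant collectors may gain LYVE1.
4. Score coded images against induced Cre-positive control littermates, since being untargeted does not guarantee being normal.
5. Let the spared capillaries set your claim. If they are normal, there is no detectable spread, and a local role gains support. If they are abnormal, leave the location open and report a requirement somewhere in the targeted cells.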